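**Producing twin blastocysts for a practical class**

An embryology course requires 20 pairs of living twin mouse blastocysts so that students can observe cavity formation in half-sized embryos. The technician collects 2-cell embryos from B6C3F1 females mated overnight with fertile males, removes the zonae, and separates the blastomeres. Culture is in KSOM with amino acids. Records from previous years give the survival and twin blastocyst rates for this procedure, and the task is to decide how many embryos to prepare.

The origin of the embryos determines whether this medium needs special testing. When 2-cell parthenotes are separated, their blastomeres can largely fail in KSOM(aa), although intact parthenotes and split fertilized embryos develop in it. Work on split parthenotes should therefore begin with a single-step human IVF medium, such as SAGE 1-Step, and a comparison of media on that material. The evidence for this failure is limited to one laboratory, and its cause is unknown.

Here the embryos come from matings and are fertilized. KSOM(aa) is adequate for producing blastocysts from their halves, and the course records are a proper basis for planning. The usual procedure applies.

1. Obtain from the records s, the fraction of splits leaving both cells alive; q, the fraction of surviving pairs forming two blastocysts; and r, the fraction of those pairs recovered for viewing. Use a lower confidence bound for q.
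2. Prepare 20/(s × q × r) 2-cell embryos. With illustrative values of 0.95, 0.65 and 0.9, this comes to 36.
3. Equilibrate the medium in the incubator. Remove the zonae and separate the cells by gentle pipetting, at the same embryo age as in previous years.
4. Place each blastomere in its own labeled well or drop, keeping the established culture format and gas mixture so that the recorded rates remain relevant.
5. Culture at 37°C for about 72 hours, and keep a few whole embryos alongside as a check on conditions.
6. Score each pair as giving two, one or no blastocysts, and add the totals to the records.

Fertilized halves may contain fewer cells in KSOM(aa) than in clinical media. That matters when cell counts are the endpoint, but it does not prevent a demonstration of cavity formation. The technician can keep the existing medium.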